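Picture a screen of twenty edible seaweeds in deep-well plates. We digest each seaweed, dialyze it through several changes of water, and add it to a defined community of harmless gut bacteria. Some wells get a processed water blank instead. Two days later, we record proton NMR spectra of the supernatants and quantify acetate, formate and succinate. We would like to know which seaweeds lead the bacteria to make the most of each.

A final concentration is what was there initially, plus what was made, minus what was consumed. Your spectrum shows only the total. Digests can retain acids despite long dialysis, so each seaweed may start at a different level, and the blank tells you nothing about that.

Suppose a well finishes with 6 mM formate while the blank stays at 1 mM. You would announce that 5 mM had been produced. But if that well began at 8 mM, it has lost 2 mM. Even your sign is wrong.

So withdraw an aliquot from every well right after inoculation, spin out the cells, and freeze the liquid for NMR. Subtract each well's first reading from its last. Then subtract the corresponding change in the blank, and compare seaweeds on that net figure, showing starting values and replicate uncertainty. Add intermediate samples to catch acids that peak and fade.

The evidence on retention is slim and does not explain why it happens. Your own first samples will show whether it matters for each seaweed.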